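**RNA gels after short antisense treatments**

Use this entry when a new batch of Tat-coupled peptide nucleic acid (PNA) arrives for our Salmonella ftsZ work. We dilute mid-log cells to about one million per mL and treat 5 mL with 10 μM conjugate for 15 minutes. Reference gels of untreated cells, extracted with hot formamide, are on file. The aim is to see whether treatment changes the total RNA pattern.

1. Include untreated cells, free Tat, and both targeting and scrambled conjugates. Extraction must be validated with each intact conjugate, because free Tat can give false reassurance.
2. Add RNAprotect Bacteria to stabilize RNA. After 10 minutes, spin at 21,000 × g for 20 minutes at 4°C.
3. Lyse in TE, pH 8.0, with 0.5 mg/mL lysozyme for 5 minutes at room temperature, vortexing three times. **This choice matters most.** Following Tat-PNA treatment, hot formamide produces shifted 23S and 16S bands that columns do not fix.
4. Mix in 3.5 volumes of RLT, adjust to 60% ethanol, and use miRNeasy columns. Standard cleanup at 35% ethanol loses short RNAs.
5. Load 100 ng per lane on 6% polyacrylamide containing 7 M urea, and stain with SYBR Gold. Equal loading helps you confirm that treated and untreated rRNA align.
6. If bands disagree, split a treated culture between lysis methods, keeping the columns constant. A shift that affects scrambled conjugate too and depends on lysis is an artifact.
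7. Recheck whenever strain, dose or density changes, because the supporting evidence covers narrow conditions.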